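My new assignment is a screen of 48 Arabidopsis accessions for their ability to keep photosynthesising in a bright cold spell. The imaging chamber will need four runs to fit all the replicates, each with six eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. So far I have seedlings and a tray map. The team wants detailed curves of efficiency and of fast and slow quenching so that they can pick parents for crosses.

My biggest decision is how often to measure. Dense curves are appealing, and the saturating pulses would barely change the daily light total. However, going faster than hourly can substantially inhibit chilled plants, perhaps because damage builds while repair and carbon fixation are sluggish. That would pass for cold sensitivity and could mislead our choice of parents. I'll start at 60 minutes.

1. I'll bring the light up in stages, give the plants a day to acclimate, and collect a warm baseline day before cooling.
2. Before each dawn, I'll take Fo and Fm for Fv/Fm = (Fm − Fo)/Fm.
3. Once an hour in the light, I'll take F′ and Fm′ for ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Using that morning's Fm leaves out any quenching that lasted through the night.
4. After each hourly reading, I'll give two minutes of darkness and one more pulse for Fm″. Most fast quenching relaxes by then, and waiting longer risks a separate stress response.
5. I'll calculate fast NPQ = Fm/Fm′ − Fm/Fm″ and slow NPQ = Fm/Fm″ − 1. The slow term covers chloroplast movement and zeaxanthin-related quenching as well as photoinhibition.

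Support for the hourly figure is preliminary, and neither the size nor the mechanism of the effect is known. My first run will therefore include plants in identical cold and light that are spared the daytime measurements. I'll compare their predawn Fv/Fm with the others daily, and their ΦPSII once at the close. Any shortfall in the hourly plants means a longer interval. Faster sampling would first have to pass a full-length pilot at my pulse intensity and duration, and rapid kinetics belong on spare plants.

Finally, every run gets the same reference lines. I'll estimate run and genotype variance for each trait and avoid choosing parents on traits dominated by run.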